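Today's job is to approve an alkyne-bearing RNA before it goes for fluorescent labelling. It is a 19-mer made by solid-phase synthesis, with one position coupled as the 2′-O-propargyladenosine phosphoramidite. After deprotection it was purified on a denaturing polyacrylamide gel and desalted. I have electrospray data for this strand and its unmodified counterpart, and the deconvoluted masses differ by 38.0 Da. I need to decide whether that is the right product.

Propargyl on adenosine followed by a gel makes me check where the group sits. When it is on N3, the base becomes vulnerable to water, opens to a +56 Da formamide and deformylates during purification. A crude +38 then becomes +28, an aminoimidazole that still clicks but is hard to see at 260 nm. Methyl and allyl at N3 do the same only in part.

Here the group is on the ribose 2′ oxygen, and the building block fixed that position before the strand was assembled. The adenine ring carries no alkyl group to activate it, and this isomer is stable through a denaturing gel. Ordinary mass addition is therefore correct.

Replacing one hydrogen with propargyl adds 38.02 Da, which agrees with the measured difference. I have no reason to request a crude sample or spend material on a nucleoside digest.

I will make my usual checks that the absolute mass matches the ordered strand and that there are no substantial truncations or leftover protecting groups. Provided those are fine, I will approve it and pass it on for labelling.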